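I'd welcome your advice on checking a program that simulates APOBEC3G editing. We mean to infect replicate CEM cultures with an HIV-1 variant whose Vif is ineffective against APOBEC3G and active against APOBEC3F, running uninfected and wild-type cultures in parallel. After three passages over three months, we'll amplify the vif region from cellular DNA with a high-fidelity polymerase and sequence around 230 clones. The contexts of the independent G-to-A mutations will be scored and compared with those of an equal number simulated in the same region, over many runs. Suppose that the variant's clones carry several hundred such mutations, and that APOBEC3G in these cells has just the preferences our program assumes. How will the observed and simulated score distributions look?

The comparison depends on whether nearly all the mutations you collect were made by APOBEC3G. CEM cells also express APOBEC3F, which favours GA over GG contexts and would add low-scoring sites. To reshape the distribution, it would have to supply a substantial share of several hundred mutations. Your variant's Vif still removes APOBEC3F, however, while leaving the more potent APOBEC3G unopposed. Genomes whose vif has been inactivated by editing could admit some APOBEC3F, but they also spread poorly. I would expect only a small contribution.

Reverse transcriptase and PCR errors could also add low scores. At very roughly one G-to-A error per 100,000 bases per cycle, 230 clones of about 600 bases would gain one or two per replication cycle. That suggests perhaps a few tens over the experiment, with little added by a high-fidelity polymerase. Your wild-type cultures will show the size of this background, including editing that escapes Vif.

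Selection over three months could remove some favoured changes, particularly those turning TGG into a stop codon. But cellular DNA retains recently edited, dead-end proviruses, so these changes can be sampled even when they cannot be passed on. High-scoring contexts also occur at both tolerated and damaging positions, so selection should alter individual site counts more than the overall score distribution.

I expect the observed and simulated distributions to overlap closely, with similar peaks and spread. Both should be shifted well above the scores of randomly chosen Gs in the region and dominated by GG contexts, especially TGG and GGG. The observed set may have a slightly heavier low-scoring tail, but should largely follow the range of your simulated runs. Apply the same rule for counting independent mutations to both sets, so that repeated hits at hotspots are treated alike, and this is a reasonable check of the program.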